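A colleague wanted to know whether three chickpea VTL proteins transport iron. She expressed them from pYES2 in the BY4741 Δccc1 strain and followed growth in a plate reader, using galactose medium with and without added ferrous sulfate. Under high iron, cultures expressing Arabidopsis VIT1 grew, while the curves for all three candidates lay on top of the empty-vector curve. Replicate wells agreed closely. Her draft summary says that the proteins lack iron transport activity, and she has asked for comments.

The summary should wait until she has repeated the experiment in DY150 Δccc1. A plant VTL can partially restore growth in DY150, a W303 derivative, and give no rescue in BY4741. A plate reader measures growth just as a spot test does, so the same risk applies. Close replicates offer no protection because every well holds the same background, and growth with VIT1 does not show that weaker activity would register.

I would ask her to proceed as follows.

1. Obtain DY150 Δccc1 and its wild-type parent, from another laboratory if necessary. Deleting CCC1 in a different W303 strain is an alternative, but that mutant needs validating.
2. Transform the mutant with each chickpea construct, empty pYES2, VIT1 and, if available, a VTL known to complement. Give the parent empty pYES2.
3. Start cultures at equal density in synthetic galactose medium without uracil, with no added iron and with a range of FeSO4 concentrations. The 5 mM used in agar may not suit liquid. Include cell-free blanks, since precipitated iron affects optical density.
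4. Check that everything grows without added iron. Choose a concentration that suppresses the empty-vector mutant while the positive controls grow.
5. Compare each candidate's curve with that of the empty-vector mutant. A reproducible improvement counts even if it falls well short of wild type.
6. For candidates that remain negative, try less iron, then check protein accumulation and localisation.

The evidence for this background effect is thin and its cause is unknown, so running both mutants together is the way to learn whether it affects her proteins. Rescue would support iron removal from the cytosol without showing where the iron goes. A second failure would still leave transport in chickpea possible.

For now, her summary should read: "The candidates did not complement in BY4741. This is inconclusive because VTL complementation can depend on strain background."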